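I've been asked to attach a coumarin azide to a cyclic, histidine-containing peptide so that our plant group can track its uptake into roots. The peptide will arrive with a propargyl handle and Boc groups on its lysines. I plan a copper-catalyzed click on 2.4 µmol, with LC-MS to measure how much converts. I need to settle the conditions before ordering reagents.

My instinct is that protected lysines mean plain copper and ascorbate will do. I shouldn't rely on that. Propargyl caspofungin can remain completely uncoupled to fluorescein azide even after Boc protection, and it gives a good yield once 2,2′-bipyridine is present. That is known for small reactions with copper(I) iodide in DMF. Carrying it over to my peptide is an extrapolation, but it is the best place to begin. The histidines don't settle the matter, since metal binding isn't a proven guide to which substrates need a ligand.

I'll use 300 µL of DMF to get 8 mM peptide, with 4.8 µmol of azide. My working guess for the rest is 0.48 µmol of copper(I) iodide, 0.48 µmol of bipyridine and 0.96 µmol of sodium ascorbate.

Even the caspofungin result varies by lab, so I want a tiny parallel vial that lacks only the ligand. Both will get four hours at room temperature and then LC-MS. Bipyridine goes on the order and into my first reaction.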